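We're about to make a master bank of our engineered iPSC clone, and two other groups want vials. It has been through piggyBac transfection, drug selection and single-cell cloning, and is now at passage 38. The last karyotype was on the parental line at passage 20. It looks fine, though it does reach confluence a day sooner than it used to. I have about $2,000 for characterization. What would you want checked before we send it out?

I'd most want a SNP array on this clone. Faster growth after selection and cloning can signal a culture-acquired change, particularly a 20q11.21 gain, which is often too small for G-banding. The parental karyotype can't clear it.

In priority order, with rough academic prices:

1. Run the SNP array ($300 to $500), looking closely at 20q, 1q, 12, 17, 18q and X.
2. Test for mycoplasma and sterility after antibiotic-free culture ($100 to $150).
3. Match the STR profile to the parent ($150 to $250 for both), since a mix-up could also explain the growth.
4. Get a 20-cell G-banded karyotype ($400 to $600) for balanced rearrangements and mosaicism.
5. Thaw a vial and check recovery, OCT4 and TRA-1-60, and transgene function (about $200 in house).
6. Measure piggyBac copy number by ddPCR and check for integrated transposase by PCR ($100 to $200).

Freeze a few backup vials now and do the first three before expanding. Then bank 30 to 50 vials and do the rest on a thawed one, repeating the mycoplasma test. Put leftover money toward TP53 sequencing, especially if the array is clean, since point mutations also speed growth. I'd skip teratomas and whole-genome sequencing.

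If you find a recurrent gain or TP53 mutation, test an earlier freeze or sibling clone and bank that instead. Start the transfer agreements now, including any piggyBac restrictions, as they can take longer than the testing.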